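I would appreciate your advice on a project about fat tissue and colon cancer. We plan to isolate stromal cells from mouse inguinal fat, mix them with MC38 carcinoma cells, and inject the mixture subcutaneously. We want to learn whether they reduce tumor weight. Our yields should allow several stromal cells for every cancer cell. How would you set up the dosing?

The usual approach, starting high and escalating, risks passing over a working dose. In mice with subcutaneous B16, fresh marrow stroma suppresses at 1:10 stromal to tumor cells, marginally at 1:1, and gives control-sized tumors at 2:1. Whether fat stroma and MC38 behave likewise isn't established, and even the melanoma results differ among labs. Check one isolate at 1:10 and 2:1 alongside MC38 alone, keeping cancer cell numbers constant. If 1:10 gives the smallest tumors around day 14, the pattern applies. Start there, and meet a high-ratio null with fewer stromal cells.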